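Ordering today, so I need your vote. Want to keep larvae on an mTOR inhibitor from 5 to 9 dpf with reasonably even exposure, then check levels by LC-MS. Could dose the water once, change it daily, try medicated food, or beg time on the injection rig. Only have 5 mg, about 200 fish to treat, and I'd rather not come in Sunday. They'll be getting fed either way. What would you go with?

I'd dose the water and change it daily, with 5 dpf on Monday and harvest at 9 dpf on Friday. That means spawning the previous Wednesday, and no Sunday dosing. Assuming you're ordering rapamycin, a single dose won't hold, because it degrades in water and sticks to plastic and food. Medicated food gives uneven intake at this age, and injecting 200 larvae is a lot of work for a peak followed by a decline.

Your 5 mg is plenty. At 1 mL per fish, four fills total 800 mL, which takes about 0.73 mg at 1 µM. Pilot 0.1, 0.3 and 1 µM if you can, and use the lowest that suppresses phospho-S6, since four days of inhibition can slow growth. Make a 10 mM DMSO stock, freeze single-use aliquots, and dilute fresh into buffered E3, matching DMSO at 0.1% or less in controls.

Use glass dishes away from bright light, keeping the normal light cycle. Feed one to two hours before each change so that leftovers leave with the old medium, and replace at least 90%. Sample the water just after one change and just before the next, straight into an equal volume of acetonitrile. If it loses more than about 20 to 30%, increase the volume or change twice daily.

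For LC-MS, start with pools of 10 to 20, collected at a fixed time after the last change and before feeding, so drug on gut contents doesn't inflate the result. Rinse quickly three times in cold medium and freeze. Add labeled rapamycin, or the cheaper ascomycin, to today's order as the internal standard.

Even in a steady bath, tissue levels can fall, possibly because the larvae clear the drug faster over time. That may not hold for rapamycin, so check pilot pools at about 1, 8 and 24 hours against 9 dpf. If levels drop, confirm that phospho-S6 stays suppressed before raising the dose.

If you can't avoid a weekend, use a larger volume late Saturday, change early Monday, and measure the dip in that water.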